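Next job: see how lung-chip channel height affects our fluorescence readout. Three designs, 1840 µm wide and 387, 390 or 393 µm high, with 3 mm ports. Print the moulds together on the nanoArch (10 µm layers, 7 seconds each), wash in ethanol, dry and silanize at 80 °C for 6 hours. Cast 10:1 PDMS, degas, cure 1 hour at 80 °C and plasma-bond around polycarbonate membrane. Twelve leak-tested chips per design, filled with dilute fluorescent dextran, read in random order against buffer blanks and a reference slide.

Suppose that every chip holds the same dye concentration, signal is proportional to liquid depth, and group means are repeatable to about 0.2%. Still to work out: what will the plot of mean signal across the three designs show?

On the drawn dimensions, signal should rise in a straight line: 0.992, 1.000 and 1.008 relative to the middle design. Steps of about 0.8% would be visible with 0.2% repeatability.

However, with the moulds printed flat, channel height is built from whole 10 µm layers. The designs correspond to 38.7, 39.0 and 39.3 layers, so ordinary nearest-layer slicing makes all three 39 layers, nominally 390 µm. A few micrometres would hardly matter for a single chip design, but here they are the entire experimental variable. The PDMS will simply copy three equal heights.

A slicer that always rounds down or up would instead give 380/390/390 or 390/390/400 µm, producing two equal means and one jump of about 2.6%. Check the layer counts before printing, and redesign with heights several whole layers apart, such as 350, 390 and 430 µm, then measure the casts.

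As planned, expect a flat plot within about 0.2%, because the three designs will have printed at the same height.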